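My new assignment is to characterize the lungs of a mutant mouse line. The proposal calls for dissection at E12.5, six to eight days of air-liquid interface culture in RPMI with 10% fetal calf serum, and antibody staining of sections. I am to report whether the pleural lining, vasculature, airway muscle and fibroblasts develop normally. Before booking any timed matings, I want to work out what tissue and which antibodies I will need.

My instinct is to stain both genotypes and call anything strange a phenotype. That won't do, because WT1, ALDH1A2 and KDR fail to match their in vivo patterns after this much culture even in controls. Nobody has put numbers on the difference or pinned down its cause, so I need to see my own controls first. All three work normally in uncultured E14.5 lungs, which gives me a reference.

I can expect ACTA2 and TAGLN to show smooth muscle, EMCN to show endothelium and POSTN to show fibroblast matrix much as usual. S100A4 looks broadly similar too, but there are anecdotal signs of an incomplete match, so I won't use explants to time its expression in bronchial muscle.

First, I will grow several independent control explants to my chosen final day. Second, I will process them exactly like two sets of uncultured lungs, one at E14.5 and one near the explants' total age. Third, I will stain everything in one run for WT1, ALDH1A2, KDR, EMCN and the rest of my panel, and score the controls under coded labels.

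Fourth comes interpretation. Bad E14.5 sections mean I have staining to troubleshoot. If the older uncultured lungs show the same departure as the explants, I should suspect tissue age. Fifth, I will keep only those markers that label their expected structures in both control explants and uncultured lungs.

This repairs nothing, and I may end up without a pleural marker. If the mutants reach E14.5, I will examine their pleura uncultured, checking that WT1 and ALDH1A2 outline it in controls. If they die sooner and the markers fail in culture, I can try fewer days or an independent mesothelial lineage label, though neither is a proven fix. Unless I can then reliably identify the layer in matched controls, I will use uncultured lungs from a stage the mutants reach, or drop that end point.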